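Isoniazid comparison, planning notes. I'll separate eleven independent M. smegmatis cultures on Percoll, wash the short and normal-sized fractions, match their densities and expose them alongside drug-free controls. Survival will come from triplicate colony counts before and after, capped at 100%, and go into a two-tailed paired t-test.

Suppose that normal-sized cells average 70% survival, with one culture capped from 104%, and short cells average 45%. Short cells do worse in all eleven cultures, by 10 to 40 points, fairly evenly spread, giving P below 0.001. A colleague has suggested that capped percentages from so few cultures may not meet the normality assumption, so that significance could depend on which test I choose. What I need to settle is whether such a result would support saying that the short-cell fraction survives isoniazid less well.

All eleven differences point the same way, and that largely settles the choice of test. An exact two-tailed sign test, which assumes no normality, gives P = 2/2048, or about 0.001, as does the Wilcoxon signed-rank test. The paired t-test needs only the differences to be roughly normal, and an even spread from 10 to 40 points, without outliers, gives it no trouble. The cap trims one normal-sized value by four points, shrinking the mean gap by about 0.4 points, so it slightly understates the effect. I'll keep the paired t-test. This result would support saying that the short-cell fraction survives isoniazid less well, by about 25 percentage points.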